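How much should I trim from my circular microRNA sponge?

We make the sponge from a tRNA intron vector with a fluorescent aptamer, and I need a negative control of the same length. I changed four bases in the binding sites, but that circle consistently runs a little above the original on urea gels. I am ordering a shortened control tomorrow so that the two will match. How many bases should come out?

Remove nothing yet, because your circles may already be the same length. A few substitutions can retard a small circle in urea without altering its junction, plausibly through residual folding or modification. Trimming until the bands line up could create the very mismatch you want to avoid.

Reverse transcribe both RNAs, amplify with divergent primers, and sequence across the joins. Check each against its own precursor for extra exon bases or absent intron bases. If the boundaries agree, keep your present control. Redesign for length only if the sequences show a real difference.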